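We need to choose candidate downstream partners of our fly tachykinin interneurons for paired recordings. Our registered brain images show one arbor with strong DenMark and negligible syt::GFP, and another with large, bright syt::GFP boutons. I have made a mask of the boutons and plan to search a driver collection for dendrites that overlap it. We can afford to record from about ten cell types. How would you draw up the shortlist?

Ranking by bouton overlap is the natural start, but it could discard real targets. In peptidergic cells, syt::GFP may chiefly mark dense-core vesicles, so bright boutons cannot exclude clear-vesicle synapses on the DenMark arbor. First compare nsyb::GFP with tachykinin staining in single cells. If that arbor has nsyb::GFP puncta without peptide, add it to your mask and confirm output synapses by serial immunogold electron microscopy. If both reporters are absent, keep your mask. This concern rests on one cell class, so let the staining decide before allocating recordings.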